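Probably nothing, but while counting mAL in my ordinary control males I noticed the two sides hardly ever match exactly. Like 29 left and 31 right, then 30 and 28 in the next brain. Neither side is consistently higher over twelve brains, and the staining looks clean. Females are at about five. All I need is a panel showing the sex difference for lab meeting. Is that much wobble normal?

Yes, that much wobble is normal. About 30 mAL cells per side in males and five in females is just what you should see. The two sides develop from separate neuroblasts, so they needn't end up with identical numbers, and it's easy to gain or lose a cell when counting a tightly packed cluster. With clean staining and no consistent side bias across twelve brains, you can go ahead with the data you have.

For the panel, I'd do the following:

1. Average the left and right counts to get one value per brain, since the fly is your independent sample. Your two examples become 30 and 29, and your male n is 12.

2. Pick one male and one female brain close to their group means. In Fiji, make maximum projections through the whole cluster, with the same crop size, orientation and display range. Outline the cell bodies and add a scale bar, about 20 µm for a close-up or 50 µm for the central brain.

3. Put a dot plot beside the images, with one dot per brain and the mean and standard deviation for each sex. Start the y axis at zero, label it "mAL neurons per hemisphere," and spread the dots sideways so that identical counts stay visible.

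4. Give the genotype, age and number of brains in the caption, and say that the sides were averaged. A sixfold difference speaks for itself at lab meeting, but a Mann-Whitney test on the per-brain values will do if your lab expects a p value.

Cells overlap in a projection, so the male image will probably appear to have fewer than 30. Keep one z-stack handy to scroll through in case anyone tries counting from the slide.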